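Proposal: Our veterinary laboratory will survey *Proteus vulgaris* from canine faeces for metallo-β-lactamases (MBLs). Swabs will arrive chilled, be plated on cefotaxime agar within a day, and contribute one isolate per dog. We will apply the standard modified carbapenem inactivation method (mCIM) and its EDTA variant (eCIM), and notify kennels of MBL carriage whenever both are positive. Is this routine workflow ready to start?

Review: The notification rests on one readout, substrate disappearing from a very large population of viable cells. Such readouts can't readily distinguish a little efficient enzyme from a lot of inefficient enzyme. Nor can they show whether an added compound acted on the protein or on the population.

Your plates could favour *P. vulgaris* overproducing its chromosomal class A β-lactamase. If that enzyme depleted the meropenem, and EDTA hindered the cells, kennels would segregate dogs for an MBL they don't carry.

That is conjecture for *Proteus*. It rests on limited evidence that *Citrobacter sedlakii*, with only the class A enzyme SED-1, can turn both tests positive at their heavy inoculum, perhaps through EDTA's effect on growth.

I would start once a confirmation stage is written in. Make notifications provisional while you measure meropenem, ertapenem and ceftazidime-avibactam MICs and run carbapenemase PCR. Retest each double positive by mCIM using imipenem alone and with relebactam, beside known serine and MBL strains. Activity that yields to relebactam points to a serine enzyme, whereas MBLs and some serine enzymes, such as OXA-48, resist it. Susceptibility and a blank PCR can also occur with real MBLs, so withdraw a notification only after inhibitor results or a genome sequence support doing so.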